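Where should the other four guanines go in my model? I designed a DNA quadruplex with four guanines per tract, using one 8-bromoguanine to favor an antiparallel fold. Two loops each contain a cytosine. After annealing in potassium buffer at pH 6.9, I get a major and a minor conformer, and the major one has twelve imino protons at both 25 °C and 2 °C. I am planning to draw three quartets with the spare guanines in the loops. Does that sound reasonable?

Dividing a neutral imino count by four is standard, but it misses any quartet whose signals are too broad to see. Your spare guanines could be a fourth layer. If the two cytosines pair and stack on it, exchange between their protonated and neutral states can wipe out all four iminos. Seeing twelve again at 2 °C does not exclude this, since the loop motion can persist even below freezing.

The deciding experiment is a pH series on the sample you have already folded.

1. Keep that sample if the major conformer is easy to integrate. Otherwise, first compare fast and slow cooling at about pH 5.8 and 7.2, starting with 20 mM potassium phosphate and 30 mM KCl, and pick the cleanest preparation.
2. Collect spectra at 25 °C around pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Avoid reannealing between them, or you will be comparing different mixtures.
3. Measure the major-to-minor ratio from resolved aromatic peaks each time. A steady ratio and fingerprint with returning iminos point to local exchange. A fresh set of peaks points to refolding, in which case the acidic count cannot describe your neutral sample.
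4. Integrate wherever the iminos are most complete, most likely below pH 6. High pH is less trustworthy because iminos also exchange with water.
5. Compute A/(4a), with A the major conformer's total Hoogsteen imino area and a its average resolved one-proton area. One recovered peak may hold all four protons.
6. Establish each quartet's H1–H8 NOE cycle at that pH, using site-specific nitrogen-15 labels where signals coincide.

Fewer H5–H6 TOCSY cross-peaks than cytosines would also warn of exchange or overlap, and guanine H8 signals that move with pH help locate the affected layer.

The evidence for this behavior is slim and the mechanism is inferred, so your fold may really have three quartets. Run the series before drawing it.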